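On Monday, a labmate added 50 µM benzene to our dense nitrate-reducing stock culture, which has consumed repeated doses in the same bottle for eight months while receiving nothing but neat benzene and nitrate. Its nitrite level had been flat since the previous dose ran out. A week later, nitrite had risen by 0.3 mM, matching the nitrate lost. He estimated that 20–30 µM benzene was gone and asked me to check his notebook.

The calculation holds. Nitrite misleads when a mixed culture has just been heavily diluted into fresh supplemented medium, where other members can reduce nitrate, apparently using vitamins, before the degraders start. This established culture received no fresh additives, and its flat nitrite between doses shows that background donors are negligible. Matching nitrate loss also shows that the nitrite is being retained. He can therefore divide the 300 µM increase by 15, or by about 10 allowing for biomass, and plan the next feed around 20–30 µM consumed.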